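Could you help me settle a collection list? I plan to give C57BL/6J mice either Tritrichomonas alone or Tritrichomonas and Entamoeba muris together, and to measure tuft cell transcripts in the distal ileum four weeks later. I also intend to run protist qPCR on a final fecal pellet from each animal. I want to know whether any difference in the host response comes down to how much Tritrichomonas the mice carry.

Add cecal contents to your list. In this design, co-infection lowers Tritrichomonas copies in the cecum without lowering them in feces. Ileal Pou2f3 and Sucnr1 fall too, and they follow the cecal value. Pellets alone would tell you that equally colonized mice responded differently.

Take cecal contents, feces and distal ileum from every mouse. Extract weighed samples, run Tritrichomonas 18S qPCR against a purified amplicon dilution series, and report copies. Plot each animal's transcripts against cecal and fecal copies separately, then try fitting expression against cecal burden, group and sex.

My bet is that E. muris weakens the response mostly by cutting Tritrichomonas numbers, though I wouldn't rule out poorer succinate delivery to the ileum or some suppression of tuft cells. One line through both groups would fit that bet, while a gap at similar burdens would point to something extra.

Don't swap in cecal succinate, which stays high and follows burden weakly, or ileal contents, which often fail to amplify. Use the pellets to confirm colonization, and answer your question with the cecal samples.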